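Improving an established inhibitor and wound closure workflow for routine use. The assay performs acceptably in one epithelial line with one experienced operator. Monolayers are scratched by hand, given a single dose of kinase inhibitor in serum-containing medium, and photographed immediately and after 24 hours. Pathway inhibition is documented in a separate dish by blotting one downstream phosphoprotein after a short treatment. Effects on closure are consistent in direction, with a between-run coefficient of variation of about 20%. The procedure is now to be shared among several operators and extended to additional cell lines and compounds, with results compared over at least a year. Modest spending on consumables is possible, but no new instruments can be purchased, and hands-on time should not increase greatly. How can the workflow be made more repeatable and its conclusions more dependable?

Standardise the wound and the starting monolayer first, because these will vary most between operators. Use a simple scratch guide and one tip type, with marked imaging positions. Silicone inserts give more uniform gaps if injury itself is unimportant. Fix seeding density, time at confluence, passage range and serum lot, and test regularly for mycoplasma.

For each new line, run one time course and choose an endpoint near 50 to 70% control closure. Use the lowest serum that keeps it healthy to limit proliferation. Measure area closed per unit wound length with one blinded macro, since percentage closure depends on starting width.

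The main weakness in interpretation is the blot, because brief inhibition in another dish doesn't establish inhibition throughout the assay. For each new compound and line, lyse scratched wells at about one hour and at the endpoint, with time-matched vehicle. Blot a direct readout of the target too, since downstream signals can mislead. A FAK inhibitor, for example, can raise phospho-ERK while lowering FAK pY397 and slowing closure. In other cells phospho-ERK falls or stays unchanged, so check the direction in each line. If target activity rebounds, redose or shorten the assay. Check viability and cell number alongside, and confirm important findings with a dose response and a structurally unrelated inhibitor.

Put vehicle and a reference inhibitor on every plate, using single-use aliquots and randomised triplicate wells. Normalise within plates, run three independent experiments, and chart both controls over time to reveal drift. Set acceptance limits from the first 10 to 20 runs, and have each new operator match the experienced one on a shared plate.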